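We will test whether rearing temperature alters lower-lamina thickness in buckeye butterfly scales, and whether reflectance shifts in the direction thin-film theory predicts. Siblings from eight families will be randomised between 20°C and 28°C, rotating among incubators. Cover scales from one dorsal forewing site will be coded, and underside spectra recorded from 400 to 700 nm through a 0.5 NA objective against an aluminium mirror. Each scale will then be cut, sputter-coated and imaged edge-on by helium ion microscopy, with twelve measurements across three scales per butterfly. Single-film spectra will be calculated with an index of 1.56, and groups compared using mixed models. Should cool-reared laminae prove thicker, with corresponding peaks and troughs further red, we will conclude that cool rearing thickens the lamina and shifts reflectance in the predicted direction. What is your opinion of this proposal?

The proposed conclusion concerns the direction of a difference between rearing groups, so a measurement error matters chiefly if it could affect cool-reared and warm-reared scales unequally.

The objective is one candidate. A numerical aperture of 0.5 admits rays up to 30 degrees from the axis, which softens the fringes and moves them towards the blue by roughly three percent relative to normal incidence. That factor is almost the same for thick and thin films, so it could offset measured spectra from calculated ones without reversing the order of the groups. Likewise, the aluminium mirror has a smooth visible spectrum and serves both groups, while an imperfect index of 1.56 would rescale both sets of predictions together.

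Sputter coating adds material to a lamina only about one or two hundred nanometres thick, and an oblique view of the cut edge can distort its apparent width. However, the added metal should not depend on rearing temperature, and coded scales give little opportunity for systematically different mounting. The coating therefore largely drops out of the thickness difference. It cannot affect the spectra, which are recorded beforehand.

Pigmentation deserves more thought, because buckeye colour does respond to temperature, and its effects need not be equal between groups. Pigment can alter brightness and nudge broad peaks. Yet recording from the underside makes the lamina the first reflecting structure, reducing the contribution from the ridges, and the comparison uses the positions of corresponding peaks and troughs. Thickness is also measured independently on the same scales, so a pigment change alone would be unlikely to produce both results. Splitting families, rotating incubators and fixing the wing site address the main remaining biological differences.

The proposal should go ahead as planned. If the laminae are thicker and their spectral features lie further red, the stated conclusion can be drawn with good confidence. The remaining risk falls mainly on absolute thickness and exact spectral fit, neither of which that conclusion requires.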